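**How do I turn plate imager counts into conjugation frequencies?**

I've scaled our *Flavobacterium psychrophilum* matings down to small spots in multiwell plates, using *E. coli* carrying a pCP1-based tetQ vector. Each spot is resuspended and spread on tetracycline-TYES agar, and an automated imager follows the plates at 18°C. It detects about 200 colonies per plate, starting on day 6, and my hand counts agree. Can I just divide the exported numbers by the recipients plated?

**Best answer:** Not yet, because your imager may be accurately counting false positives. Ordinary recipients can break through tetracycline in their hundreds around days 6–7, without receiving anything.

Image a matched mating with an empty donor strain too. If it gives similar numbers, your export doesn't measure transfer. The best fix is to put aac(6′)-aph(2″) where the tetQ coding sequence sits and switch to gentamicin at 10 µg/mL. You should see transconjugants by day 3 or 4 and bare control plates. That's only established for one strain, so restreak and miniprep some before dividing.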